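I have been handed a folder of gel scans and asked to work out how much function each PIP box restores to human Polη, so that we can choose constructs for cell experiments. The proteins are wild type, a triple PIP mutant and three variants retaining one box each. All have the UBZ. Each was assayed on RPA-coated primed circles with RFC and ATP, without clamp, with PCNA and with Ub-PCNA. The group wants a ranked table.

I first need to decide what zero restoration looks like. My instinct is to use the no-clamp level, but the triple mutant should sit below that with both clamps. Loading apparently makes the primer end less accessible, and the UBZ gives no stimulation without a PIP box. If I assumed a flat or partly rescued response, I would discard a good baseline protein. I would also score a box that merely cancels the inhibition as doing nothing.

1. I will check the conditions. The pattern applies near 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, with 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C.
2. I will measure the proportion of primers beyond a fixed length, using unsaturated scans with enough no-clamp signal to show a drop.
3. I will compare no-clamp activity with a reference preparation, then calculate R = clamp value ÷ no-clamp value for each protein.
4. I will keep sets in which wild type has R above one and the triple mutant has normal basal activity and both ratios below one. Flat mutant lanes will send me to check loading and saturation. Stimulation would suggest a mix-up or another polymerase. I can request a reaction without RFC to test loading dependence.
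5. For each clamp, I will calculate restoration = (variant R − triple mutant R) ÷ (wild-type R − triple mutant R).

I expect PIP1 or PIP3 alone to give marginal stimulation with PCNA and clearer stimulation with Ub-PCNA. PIP2 alone should be inhibited by PCNA and slightly stimulated by Ub-PCNA. The evidence is thin and qualitative, so my ranking needs replicates of verified preparations.

I must not drop the PIP2 construct for ranking low. In cells, PIP2 plus the UBZ restores UV survival almost fully, so my table cannot predict survival.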